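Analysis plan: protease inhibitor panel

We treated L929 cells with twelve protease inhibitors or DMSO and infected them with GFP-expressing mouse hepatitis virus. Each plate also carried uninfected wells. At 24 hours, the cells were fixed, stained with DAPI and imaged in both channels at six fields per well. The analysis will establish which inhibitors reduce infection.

We will identify syncytia from DAPI alone and report them beside GFP area and nuclear count. This virus fuses and kills cells, and dying syncytia can lose GFP while still attached. Requiring GFP would label their nuclei uninfected, probably most often in DMSO wells, making inhibitors look weaker.

Closely spaced nuclei will be merged into clusters, with distance and size cutoffs that capture hand-marked syncytia but almost nothing in equally dense uninfected wells. Our infection score will be the fraction of nuclei inside either a cluster or a GFP region, each counted once.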